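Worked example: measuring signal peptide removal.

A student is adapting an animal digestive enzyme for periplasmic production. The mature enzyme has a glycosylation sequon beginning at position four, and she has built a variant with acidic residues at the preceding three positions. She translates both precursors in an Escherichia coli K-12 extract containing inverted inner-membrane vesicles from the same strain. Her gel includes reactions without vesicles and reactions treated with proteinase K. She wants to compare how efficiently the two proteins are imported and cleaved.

Begin by asking which modifications the membranes can perform. With ER membranes, this design would call for caution. Acidic residues between the cleavage site and a close sequon can prevent glycosylation, placing a normally cleaved mutant one glycan below wild type. The effect is inconsistent across mutants and laboratories, so anyone using microsomes should test for it with asparagine-to-glutamine standards and glycosidase digestion.

These vesicles come from E. coli K-12, which has no N-glycosylation machinery. Neither protein can acquire an N-glycan, and the ordinary assignment of precursor and mature bands applies.

Locate each construct's precursor in its vesicle-free lane, since charge can alter mobility. The cleaved form should run lower by about 0.11 kDa for each residue removed. Confirm import by showing that this band survives proteinase K unless detergent is present. Correct the intensities for any labeled residues lost with the signal peptide, then divide protected mature protein by total protein in an equal untreated aliquot. Compare that fraction between constructs across replicate reactions. No glycan controls are required.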